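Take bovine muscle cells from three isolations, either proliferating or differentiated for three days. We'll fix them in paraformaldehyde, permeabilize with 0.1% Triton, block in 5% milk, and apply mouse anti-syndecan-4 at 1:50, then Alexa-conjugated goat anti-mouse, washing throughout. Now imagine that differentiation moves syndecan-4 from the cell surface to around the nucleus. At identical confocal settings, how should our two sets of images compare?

Let's follow what the antibodies can reach. Paraformaldehyde crosslinks the proteins in place and Triton opens the membranes, so we can label both surface and internal syndecan-4. A confocal section through the nucleus should then separate the cell edge from the perinuclear region.

We might worry that the goat secondary sticks directly to something in the fixed cells. To fake this result, it would have to give a signal comparable to the primary's and also change location with differentiation. We have blocked with milk and washed throughout, cultured bovine muscle cells contain no mouse immunoglobulin, and they are not rich in Fc receptors. Faint, diffuse background is much likelier than a convincing perinuclear pattern, and a routine well without primary at each stage would show its level.

We should also ask whether Triton strips away the surface pool. It removes lipid, but syndecan-4 is a transmembrane protein with cytoskeletal and matrix connections, and we fix it first. The loss would have to be nearly complete to erase the contrast, which is unlikely with 0.1% Triton after fixation.

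So, if the protein moves as proposed, our images should show it. Proliferating cells should have staining along their edges and spread over their surfaces, possibly in patches or at adhesions. After three days of differentiation, we should see weaker edges and brighter puncta, caps or rings around the nuclei, with the nuclear interiors comparatively dark. Cells that have not differentiated may keep the earlier pattern. Because myotubes are thicker than flat myoblasts, we should compare equivalent planes from short z-stacks. Total brightness need not change, but the ratio of perinuclear to peripheral signal should rise in each of the three isolations.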